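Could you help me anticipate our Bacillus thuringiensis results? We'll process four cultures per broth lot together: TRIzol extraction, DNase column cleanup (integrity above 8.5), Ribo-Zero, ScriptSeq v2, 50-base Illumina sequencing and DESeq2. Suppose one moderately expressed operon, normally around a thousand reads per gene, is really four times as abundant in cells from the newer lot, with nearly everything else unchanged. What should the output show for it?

Let's follow the operon from cell to count table. We start with four times as many transcripts against an almost unchanged background, so the question is whether anything along the way bends that ratio.

Ribo-Zero can remove some messenger RNA, and ScriptSeq priming and PCR favour certain sequences. But we are comparing each gene with itself, in intact RNA processed together, so a transcript recovered at half efficiency is halved in both lots. To erase the signal, recovery would have to differ about fourfold between lots for this operon specifically, and nothing here suggests that.

What about uneven ribosomal depletion or normalisation? Leftover ribosomal RNA mainly costs us usable depth. DESeq2 corrects for depth using the median ratio across genes, which one moderately expressed operon among thousands of steady genes will barely move. At a thousand reads, counting noise is only about 3% per library.

So we should see the operon's genes rise together from about 1,000 to about 4,000 normalised reads, with log2 fold changes near +2 for newer versus older lot. With ordinary variation among four cultures, roughly 1.7 to 2.3 is a reasonable expectation, with very small adjusted p-values, while nearly all other genes sit near zero.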